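A tool earns the name "specific" only among the things it was tested against. I have been reading about two examples.

PCR primers meant for the diatom genus Pseudo-nitzschia also amplify a different diatom in Arctic water. Its product has a plausible size, so anyone counting every peak records a species too many.

The biosensor Nb37 supposedly reports the signalling protein Gs, but also responds when related Gq/11 proteins are activated. Receptors that engage both appear to stimulate Gs more than they do. Each time, the target receives credit for an outsider's contribution.

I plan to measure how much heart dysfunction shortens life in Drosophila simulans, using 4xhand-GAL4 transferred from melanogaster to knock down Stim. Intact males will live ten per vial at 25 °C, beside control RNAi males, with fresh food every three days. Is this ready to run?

Not quite, since one driver defines "heart" for me, and whatever else it reaches will be counted too. My outsider could be the wing hearts, accessory pumps that also express hand. Unlike a stray peak, their contribution can't be sorted out afterwards.

In melanogaster, this knockdown damages wings, probably through those pumps, and exaggerates the lifespan deficit about 2.5-fold. In simulans that is only a suspicion. I will record wing damage, then remove both wings from knockdown and control flies on their day of eclosion, keeping winged groups alongside. A smaller wingless deficit would support it. I will also transfer tinC-GAL4, confirm that it still spares the wings, and compare its deficit.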